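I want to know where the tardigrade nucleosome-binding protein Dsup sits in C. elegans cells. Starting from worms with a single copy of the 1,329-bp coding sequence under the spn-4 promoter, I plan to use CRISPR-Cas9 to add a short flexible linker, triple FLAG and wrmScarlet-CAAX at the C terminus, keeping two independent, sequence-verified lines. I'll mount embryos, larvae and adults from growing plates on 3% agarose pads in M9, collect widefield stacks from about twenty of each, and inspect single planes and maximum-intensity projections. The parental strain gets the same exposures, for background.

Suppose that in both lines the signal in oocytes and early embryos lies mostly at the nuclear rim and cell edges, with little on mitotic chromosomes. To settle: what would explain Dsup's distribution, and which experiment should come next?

Let's draw the fusion from left to right: Dsup, linker, triple FLAG, wrmScarlet, CAAX. That last piece is a membrane-targeting signal. At the extreme C terminus, its cysteine is prenylated, and the protein is processed at the endoplasmic reticulum and, with the usual polybasic sequence, accumulates at the plasma membrane. We have therefore given Dsup a lipid anchor.

Now we can account for the picture. Signal at cell edges is what CAAX normally produces. The nuclear rim fits an anchored protein held in the nuclear envelope, which is continuous with the endoplasmic reticulum, perhaps helped by Dsup's nuclear targeting or contact with peripheral chromatin. At mitosis, the fusion would stay with membranes, leaving chromosomes dim. Both lines would agree because they carry the same anchor, and the parental strain only tells us about background fluorescence. Expression in oocytes and early embryos fits the spn-4 promoter.

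We might also worry that a C-terminal tag obstructs Dsup's nucleosome-binding region, which lies near that end. This could weaken chromosome binding, but alone it should give diffuse signal rather than outlined membranes, so it is secondary. Widefield blur could reduce chromosome contrast, but would hardly create both outlines in single planes.

Our best explanation is thus mislocalization by CAAX, and these images cannot tell us where unmodified Dsup sits. We should next remove the motif, or build the lines without it, ending wrmScarlet with a stop codon. We then image them with a histone marker in another colour, following embryos through mitosis, ideally by confocal microscopy. We expect nuclear, chromatin-associated signal and loss of the cell outlines. A wrmScarlet-CAAX control under the same promoter would show what the anchor does alone. If the corrected fusion still avoids chromosomes, we should try an N-terminal tag or stain for Dsup carrying only FLAG before calling that its real behaviour.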